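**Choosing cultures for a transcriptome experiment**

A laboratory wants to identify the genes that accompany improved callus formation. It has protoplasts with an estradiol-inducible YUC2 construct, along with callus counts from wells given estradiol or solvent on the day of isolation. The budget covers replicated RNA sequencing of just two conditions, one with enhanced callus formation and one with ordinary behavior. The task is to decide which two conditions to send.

The choice depends on knowing which cultures are ordinary, and the existing counts cannot establish that. Inducible constructs can leak enough of an auxin biosynthesis enzyme to promote callus without inducer. The solvent wells may therefore be the enhanced condition, while the induced wells have too much auxin. Sequencing that pair would describe the excess and miss changes common to both.

Settle the matter against wild type before making libraries.

1. Observe when the cells first divide. Schedule induction at plating and, separately, just before division, usually day 4. Later induction can give more callus.
2. Prepare wild-type and transgenic cells side by side, with equal densities and the usual medium hormones.
3. Keep one well of each untreated. On each induction day, treat other wells of both genotypes with 0, 0.1, 1 or 5 µM estradiol, holding DMSO at 0.1%.
4. Divide calli on day 14 by cells plated. Use three independent isolations as blocks, averaging any subsamples within wells.
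5. Test the line against wild type within every treatment, including untreated and solvent alone, with a multiple-testing correction. These comparisons establish which conditions are enhanced. Comparisons within the line then identify the best of them.
6. Measure YUC2 by RT-qPCR and plot efficiency against expression, entering uninduced cells as a possible low dose. Confirm any uninduced gain in an independent line, and ask whether low IAA imitates it and yucasin reduces it.

Sequence the best transgenic condition alongside wild type given exactly the same treatment and harvested at the same age. The right pair may contain no estradiol at all. Induced and solvent-treated transgenic cells make a suitable pair when the latter resemble wild type in both expression and callus formation, and induction gives a gain.

Evidence for particular doses and days is slight, and leakage differs among lines, so run this check on the very line to be sequenced.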